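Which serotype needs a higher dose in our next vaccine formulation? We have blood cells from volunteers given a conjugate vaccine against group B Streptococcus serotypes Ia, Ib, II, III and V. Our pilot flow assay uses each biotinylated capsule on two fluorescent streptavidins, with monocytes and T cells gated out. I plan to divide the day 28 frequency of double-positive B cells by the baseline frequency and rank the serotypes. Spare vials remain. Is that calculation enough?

Restain your spare vials with Siglec-9 blocked before you rank anything. These capsules end in α2,3-linked sialic acid, and some B cells bind several serotypes, apparently through Siglec receptors. They are real B cells binding the polysaccharide itself, so a dump channel, a streptavidin decoy and dual labelling all let them through. Adding the same background to both visits pulls a fold rise towards one, especially for rare specificities, which could reorder your ranking. Simply discarding them may lose specific cells.

1. Give each serotype a unique colour pair. Four fluorochromes provide six pairs, leaving one empty.
2. Build each colour separately, adding streptavidin gradually until the polysaccharide-to-streptavidin molar ratio is 4:1. Quench with 28 µM biotin and remove aggregates at 2,500 × g for five minutes.
3. Give cells viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS with 0.5% BSA and 2 mM EDTA, stain surface markers for 20 minutes on ice, and wash again.
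4. **Add unlabelled anti-Siglec-9 at 10 µg/mL.** Timing is unsettled, but try 15–20 minutes on ice without washing.
5. Set aside a no-multimer control. Stain the remainder for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
6. **Count only B cells positive for their serotype's two colours and negative for both others.** List cross-reactive cells separately.

Evidence for the block is limited, and no correction factor can rescue your pilot. Run split samples with and without it, looking for fewer cross-reactive cells and preserved single-serotype populations. Check that antiserum-coated beads bind only the matching probe. Also compete with unmodified polysaccharide at 100 µg/mL for 30 minutes, which should reduce only the matching serotype. Include a different serotype to control for Siglec competition.

Then calculate your fold rises, flagging any baseline below the detection limit estimated from the empty pair.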